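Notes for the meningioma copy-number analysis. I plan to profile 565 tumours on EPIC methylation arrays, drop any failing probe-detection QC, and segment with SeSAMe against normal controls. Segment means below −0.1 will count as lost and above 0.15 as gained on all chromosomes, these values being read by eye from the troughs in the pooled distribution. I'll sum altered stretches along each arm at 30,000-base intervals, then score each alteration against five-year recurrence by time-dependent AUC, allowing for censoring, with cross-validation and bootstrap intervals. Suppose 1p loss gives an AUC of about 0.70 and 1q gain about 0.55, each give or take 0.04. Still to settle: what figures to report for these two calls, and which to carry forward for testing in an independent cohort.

The main question is whether the fixed cutoffs hide signal. A clonal single-copy loss ideally gives a log2 ratio of −1 and a gain +0.58. Allowing roughly twofold array compression and 70% tumour content gives about −0.3 and +0.2, both beyond the cutoffs, although gains have less margin. Noise averaged over thousands of probes is much smaller, and the 30,000-base steps are negligible against arms exceeding 100 megabases. Missed calls should mainly be subclonal, and cutoffs placed in troughs move few segments when adjusted. They were also chosen without reference to outcome.

For a binary call, AUC is 0.5 plus half the difference in its frequency between recurrent and non-recurrent tumours. The two results thus imply gaps of about 40 and 10 percentage points. With roughly 100 recurrences, bringing 1q level would require about 30 additional recurrent tumours to be called, with no additional non-recurrent ones. A cutoff adjustment is very unlikely to achieve that.

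The figures to report are 0.70 ± 0.04 for 1p loss and 0.55 ± 0.04 for 1q gain, with the cutoffs and prevalences stated. Loss of 1p should go forward with its definition fixed. Gain of 1q discriminates weakly alone, although an uncommon alteration can still carry high risk for its few carriers.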